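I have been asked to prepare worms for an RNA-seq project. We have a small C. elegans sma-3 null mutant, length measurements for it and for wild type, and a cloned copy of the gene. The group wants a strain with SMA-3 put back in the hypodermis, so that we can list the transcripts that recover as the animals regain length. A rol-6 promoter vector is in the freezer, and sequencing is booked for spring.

The transcript list will only tell us about growth if the strain actually grows, so the promoter is my biggest decision. The freezer vector is tempting, but rol-6 and dpy-7 can work perfectly well in the hypodermis and still give no length rescue with a Smad. Their cycling with the molts might be why, although that is untested. I can't count on injecting more DNA to fix it. I'll clone elt-3 first.

My order of work will be as follows.

1. I'll stay with the null, because a missense protein could interfere. The cassette will keep its small introns and lose any large ones that might carry enhancers.
2. I'll test that cassette, including any tag, behind the sma-3 promoter. This shows how much rescue is attainable. From elt-3 I should expect only part of it, perhaps under half.
3. I'll inject elt-3 and rol-6 constructs separately, then the pharyngeal pair, myo-2 and marg-1, with and without each. Mixing plasmids needs no further cloning. A construct that does nothing alone can add substantial length in combination, so I won't dismiss the hypodermis on a solo failure.
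4. I'll found several lines per mix from fluorescent larvae, since choosing adults invites selection for size.
5. I'll measure synchronized worms at 20°C, 96 hours after egg laying and again near 120 hours, when all are laying. Rescued worms mature sooner, which exaggerates the early difference.
6. For each line I'll compute 100 × (transgenic mean / non-transgenic sibling mean − 1) and set it beside the native-promoter value.
7. If the pharyngeal drivers rescue, I'll look for hypodermal leakage in long reporter exposures and confirm that they can't rescue a dpy-7 mutant when driving dpy-7.

Experience with these promoters differs between labs, and dpy-7 has sometimes worked. My own length measurements will therefore decide which strain goes for sequencing.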